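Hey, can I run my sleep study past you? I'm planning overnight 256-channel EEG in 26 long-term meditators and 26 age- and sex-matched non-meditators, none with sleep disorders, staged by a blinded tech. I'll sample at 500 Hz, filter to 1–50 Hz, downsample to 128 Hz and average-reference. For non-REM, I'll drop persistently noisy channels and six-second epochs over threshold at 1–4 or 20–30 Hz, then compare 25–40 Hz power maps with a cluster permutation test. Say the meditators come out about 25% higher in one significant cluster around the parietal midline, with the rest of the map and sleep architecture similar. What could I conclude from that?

Scalp power at 25–40 Hz is a mixture of cortical activity and signals from muscles and eye movements, so the sleep stage and the shape of the map both matter. Neck and jaw activity is strongest around the lower back and sides of the net. Saccadic spikes can project to parietal electrodes, but they also produce large signals around the eyes.

For either to explain your result, meditators would need extra activity that survived your 20–30 Hz rejection and appeared over the parietal midline while sparing the electrodes nearest its source. That is a poor fit. In non-REM sleep, muscle tone is reduced and saccades are largely absent, and the midline is among the least muscle-contaminated parts of the scalp. With 256 channels, you would expect to see a difference at the neck, temples or eyes, yet the rest of your map is similar. Comparable sleep architecture also argues against the meditators simply sleeping more lightly.

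So I'd take the result at face value: long-term meditators have about 25% more low-gamma power over the parietal midline during non-REM sleep, very probably of cortical origin. The permutation test handles the multiple electrodes, though the cluster's exact borders are approximate. Since you're comparing existing groups, describe it as associated with long-term practice. It is consistent with a lasting difference in brain activity that persists outside meditation and into sleep.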